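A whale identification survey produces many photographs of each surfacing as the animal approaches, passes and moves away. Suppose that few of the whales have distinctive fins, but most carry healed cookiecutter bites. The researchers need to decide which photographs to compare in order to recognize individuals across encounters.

A fin is recognized by its outline, which foreshortens as the whale turns. Hence the customary broadside requirement. A healed bite is a hollow, probably revealed by shading, so turning can make it clearer. One angle cutoff therefore cannot serve both features.

It follows that you should retain frames with readable marks, however angled or distant, and grade them by focus and contrast. Rate angle and fin visibility separately, for judging fins. No best angle has been established, so match a subset with and without oblique frames to see what they add.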